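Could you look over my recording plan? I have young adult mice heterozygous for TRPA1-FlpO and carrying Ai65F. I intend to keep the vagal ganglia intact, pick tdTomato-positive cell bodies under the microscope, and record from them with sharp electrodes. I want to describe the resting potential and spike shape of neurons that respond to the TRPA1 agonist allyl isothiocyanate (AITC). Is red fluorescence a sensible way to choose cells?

Yes, it suits this preparation. The cross causes trouble when you need it to find most responders in dorsal root ganglia, where the majority go unlabeled, or in dissociated vagal cultures, where about half do. You are recording from intact vagal ganglia. There, nearly all AITC-responsive neurons carry tdTomato, and you can expect eight or nine of every ten red neurons to respond. Choosing by color therefore gives you good access to the population you want to describe.

Select cells with a clear neuronal outline, spreading your choices over the ganglion and across cell sizes. Once a recording is stable, measure resting potential and evoke spikes with current steps. Do this before adding any agonist, since AITC will itself change excitability. If you want a record of the response, apply 100 µM AITC at the end of the preparation's last recording.

You have no reason to breed a different reporter or a homozygous driver for this question. Go ahead with the mice you have and target the red cell bodies.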